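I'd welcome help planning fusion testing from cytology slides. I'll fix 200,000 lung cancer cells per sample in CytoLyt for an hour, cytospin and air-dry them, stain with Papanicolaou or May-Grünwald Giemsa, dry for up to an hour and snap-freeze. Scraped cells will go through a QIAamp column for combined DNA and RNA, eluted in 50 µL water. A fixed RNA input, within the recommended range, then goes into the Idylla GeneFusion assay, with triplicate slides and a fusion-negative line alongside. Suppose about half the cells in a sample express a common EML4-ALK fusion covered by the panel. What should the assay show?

The Idylla GeneFusion assay reverse-transcribes RNA and looks for ALK rearrangements in two ways. It amplifies specific fusion junctions, and it checks for excess expression of the 3′ end of ALK over the 5′ end. Housekeeping transcripts show whether enough amplifiable RNA went in. A common EML4-ALK variant covered by the panel therefore needs only a reasonable number of transcripts that are intact across the junction.

The main thing to weigh is whether fixation and staining could damage the RNA enough to prevent that. Both stains involve aqueous steps in which some RNA can be degraded or lost, and the two may give different yields. However, CytoLyt is methanol-based and does not crosslink nucleic acids, the slides dry only briefly before freezing, and the column removes most dye and other inhibitors. The assay also uses short amplicons because it was designed for formalin-fixed tissue, whose RNA is usually in worse condition than yours should be. Since you load a fixed amount within the recommended range, differences in yield are largely evened out before the reaction starts.

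Having the fusion in half the cells is also comfortable. Compared with a pure positive sample, it roughly halves the target, which delays amplification by about one cycle. The junction assay has no equivalent target in the negative cells, so they do little beyond diluting it. Expression imbalance will probably be flagged too, although the specific junction result is enough for the call.

You should see valid RNA controls and an ALK fusion detected in all three replicates with both Papanicolaou and May-Grünwald Giemsa staining, while the fusion-negative line gives a valid result with no fusion detected.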